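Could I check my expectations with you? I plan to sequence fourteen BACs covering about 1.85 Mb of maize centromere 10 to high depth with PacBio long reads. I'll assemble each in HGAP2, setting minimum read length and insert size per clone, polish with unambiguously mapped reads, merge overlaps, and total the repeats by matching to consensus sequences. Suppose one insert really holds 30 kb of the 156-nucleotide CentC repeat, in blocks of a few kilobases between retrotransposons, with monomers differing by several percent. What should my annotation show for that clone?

Your annotation should show close to 30 kb of CentC, or roughly 190 monomers, laid out in blocks of a few kilobases with the retrotransposons between them.

With any tandem repeat, my first thought is whether the assembler could collapse copies and leave you with too small a total. That happens when an array is longer than the reads and its copies are too alike to tell apart. Here, though, a 3 kb block holds only about 19 monomers, and your longer PacBio reads will cross the whole thing and continue into the flanking sequence on both sides. Each of those reads measures the block's length directly. The retrotransposons may resemble one another, but their junctions with CentC fall at different positions, which gives the blocks distinct anchors.

Raw read errors can exceed the differences between monomers, but they are largely random, and HGAP2 corrects the long seed reads before assembling them. At high depth, the remaining error is well below several percent, so the monomer variants become useful landmarks too. Assembling each BAC separately keeps repeats from the other clones out of the problem, and those same anchors should give you plenty of unambiguously mapped reads for polishing.

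Finally, monomers that differ by several percent will match the CentC consensus easily. You might lose a few short fragments at block edges, but that would barely move the total from 30 kb.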